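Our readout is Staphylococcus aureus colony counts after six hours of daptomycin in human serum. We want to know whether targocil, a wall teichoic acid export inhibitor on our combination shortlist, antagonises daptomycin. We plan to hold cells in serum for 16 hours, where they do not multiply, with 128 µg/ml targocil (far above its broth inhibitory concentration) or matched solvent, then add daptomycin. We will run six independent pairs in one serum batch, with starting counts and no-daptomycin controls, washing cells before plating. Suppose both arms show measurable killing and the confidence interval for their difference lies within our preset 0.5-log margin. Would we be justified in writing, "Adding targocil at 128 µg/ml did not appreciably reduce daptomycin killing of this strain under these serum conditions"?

The proposed sentence concerns the effect of adding a stated concentration of compound to one strain under one set of conditions. The test is whether anything could make that sentence false despite the supposed result.

The first possibility is that targocil is inactive in this system. Serum proteins may bind much of it, and cells that are not multiplying may export little wall teichoic acid, so exceeding the broth inhibitory concentration does not establish target inhibition. This would undermine a claim that blocking export has no effect on daptomycin. However, the sentence says only that adding targocil did not appreciably reduce killing. Binding or an idle target would explain that observation without contradicting it, so no target engagement control is required.

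The second possibility is that the assay leaves no room to see antagonism. Sixteen hours in serum may make the cells tolerant to daptomycin, and two arms with no killing would agree trivially. The premise, however, is that both show measurable killing. If that killing were slight, the margin could encompass much of it, so its size belongs beside the conclusion. The opposite problem, with both arms below the detection limit, would not yield the measured difference and confidence interval supposed here.

The third possibility is that targocil changes the counts independently, through toxicity, clumping or carryover onto plates, and thereby conceals protection. Starting counts and no-daptomycin controls allow effects of targocil alone to be separated from daptomycin killing. Washing limits carryover of both drugs, and the matched solvent accounts for the vehicle.

The remaining issue is statistical. A nonsignificant difference would not demonstrate similarity, but a confidence interval lying wholly within a preset margin does support it. Six independent pairs suffice if they produce that interval, and "appreciably" then has a defined meaning of 0.5 log, or about threefold in survival. A single serum batch limits generalisation, but the wording is already confined to these serum conditions.

None of these possibilities overturns the statement. The experiment can proceed as planned, and the supposed result would justify the sentence as written, reported with the log kill in each arm and the confidence interval for their difference.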